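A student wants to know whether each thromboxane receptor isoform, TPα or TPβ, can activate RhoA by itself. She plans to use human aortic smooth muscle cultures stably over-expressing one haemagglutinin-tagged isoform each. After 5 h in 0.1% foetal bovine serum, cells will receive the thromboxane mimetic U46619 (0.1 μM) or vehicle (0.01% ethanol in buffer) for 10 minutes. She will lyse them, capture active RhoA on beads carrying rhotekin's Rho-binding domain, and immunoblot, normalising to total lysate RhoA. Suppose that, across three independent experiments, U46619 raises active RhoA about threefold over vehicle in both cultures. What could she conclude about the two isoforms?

Let's follow the signal from the drug to the band. U46619 reaches the cell surface and binds whichever thromboxane receptors are there. Could it act on something unrelated? At 0.1 μM it is reasonably selective, so that is unlikely to give a threefold response. But human aortic smooth muscle cells make their own TPα and TPβ. Each culture therefore has one tagged isoform on top of both native ones, and the isoforms can also pair with each other.

Next, the occupied receptors signal through G12/13 and Gq to load a common pool of RhoA with GTP. We lyse, capture that RhoA and blot it. Which receptor activated it? That information was left behind at the membrane. Normalising to total RhoA corrects for its abundance, and vehicle corrects for basal activity, but neither removes native receptor signalling.

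Could that contribution be large enough to matter? Yes, because RhoA activation is a normal part of how thromboxane contracts these cells, and native receptors could plausibly supply much or all of a threefold rise. We could see matching responses even if one introduced isoform did nothing.

So she can conclude that U46619 activates RhoA in both cultures, but not that either isoform suffices alone. Empty-vector cells would show whether over-expression adds anything. To answer her actual question, we would express each isoform at comparable surface levels in TP-knockout cells, confirm that the empty-vector knockout is unresponsive, and check that the antagonist SQ29548 blocks any restored response.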